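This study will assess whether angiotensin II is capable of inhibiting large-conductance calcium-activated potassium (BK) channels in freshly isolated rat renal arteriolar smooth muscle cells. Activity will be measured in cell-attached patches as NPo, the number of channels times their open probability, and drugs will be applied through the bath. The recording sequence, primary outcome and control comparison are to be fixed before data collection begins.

The conventional analysis compares resting activity with activity after agonist, and in this preparation it misses a strong inhibitory action. Angiotensin II alone increases cytosolic calcium with no detectable change in NPo, whether patches are at rest or depolarized in high potassium. When calcium is first held high with ionomycin, the same concentration reduces NPo by approximately 90%. We will therefore test the agonist on an ionomycin plateau.

**Conditions.** Recordings will be made at room temperature in physiological saline containing 1.8 mM calcium. Pipettes will contain about 145 mM KCl and be held at 0 mV.

**Sequence.** Each cell will contribute three periods.

1. Baseline activity will be recorded without drugs.
2. Ionomycin will be added at 1 µM, and the raised activity, normally about tenfold above baseline, will be recorded.
3. Angiotensin II will be added at 100 nM in the continued presence of ionomycin.

**Primary outcome.** Inhibition will be calculated per cell as 1 − NPo(period 3)/NPo(period 2). Period 1 documents the starting activity and does not enter this ratio.

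**Control comparison.** Separate cells will receive vehicle in place of angiotensin II at the same point on the plateau. Their outcome will be calculated identically, and the comparison between groups will distinguish inhibition from time-dependent loss of activity.

**Interpretation.** Angiotensin II leaves measured cytosolic calcium unchanged in ionomycin, so a decrease in NPo will not be attributed to a drop in overall cell calcium. Ionomycin does keep calcium above the agonist's own peak, which could produce or magnify the effect, and inhibition at physiological calcium is not established by this design. We will accordingly present the primary outcome as inhibition at high calcium, relative to the ionomycin period.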